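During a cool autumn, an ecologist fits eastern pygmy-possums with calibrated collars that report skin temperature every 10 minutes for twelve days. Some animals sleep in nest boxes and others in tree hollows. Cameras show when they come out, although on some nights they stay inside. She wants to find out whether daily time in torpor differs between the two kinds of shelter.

**1. Why not treat the commonest reading, or the one before emergence, as normal temperature?**

A possum that stays cold for days may have its commonest reading within torpor. Its collar may also still read cool as it leaves. A reference of 25°C with a 3°C margin would make a whole day at 23°C count as normal, erasing torpor in the animals that use it most.

**2. What should she calculate instead?**

She should take the 80th percentile of each possum's entire valid record and subtract 3°C. This draws on warm spells at any hour. Runs of at least two readings below that line count as torpor, and their minutes are summed daily.

**3. How can she tell whether to trust the result?**

She must see the percentile sitting among clearly warm readings on each plotted trace. If an animal was warm for less than about a fifth of its record, its durations are only lower bounds. The rule is an unvalidated one borrowed from bats, so she should check the shelter comparison with a higher percentile, other margins, and daily minimum temperatures.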